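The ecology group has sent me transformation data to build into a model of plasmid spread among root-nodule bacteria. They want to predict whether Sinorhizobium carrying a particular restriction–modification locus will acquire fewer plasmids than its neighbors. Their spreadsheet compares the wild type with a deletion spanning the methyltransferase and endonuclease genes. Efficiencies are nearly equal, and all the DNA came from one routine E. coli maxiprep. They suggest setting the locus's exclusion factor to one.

The only comparison strain has lost its methyltransferase, and the only DNA tested carries E. coli methylation. That combination could conceal strong restriction. If losing the host's mark turns on a methylation-dependent nuclease, each strain rejects the plasmid for a different reason. Entering one would then erase a real barrier from every simulation.

The parameter I need is efficiency in an endonuclease-only mutant divided by efficiency in the wild type, measured per microgram of unprotected plasmid. I'll ask for independent replicates and carry the log-scale uncertainty into the model. Plasmid from the wild type should give a ratio near one.

I'll also ask them to try DNA from E. coli, the wild type and the full deletion in every recipient. A replacement barrier predicts that the full deletion favors its own DNA. Supplying the methyltransferase while growing competent cells should then raise transformation with methylated DNA alone, compared with empty vector.

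There is too little evidence to assume such a swap here. Meanwhile, I'll run a wide range of exclusion factors and label the locus's contribution undetermined.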